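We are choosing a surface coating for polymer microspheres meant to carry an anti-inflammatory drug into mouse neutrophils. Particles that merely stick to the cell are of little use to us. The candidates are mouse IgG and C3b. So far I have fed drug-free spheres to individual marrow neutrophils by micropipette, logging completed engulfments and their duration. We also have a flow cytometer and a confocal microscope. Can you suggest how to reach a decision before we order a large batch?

Each entry in your log comes from a handled cell and a contact that you imposed. Such encounters can flatter a weak opsonin: with human neutrophils, C3b can match IgG on the pipette while leaving far more bound beads outside in suspension. The reason is unsettled, and your mouse cells and polymer need their own test.

Base the purchase on freely mixed samples.

1. Couple an Atto647 oligonucleotide covalently to the spheres. Prepare uncoated controls and equally dense coatings, low enough to avoid maximal uptake.
2. Agitate about ten spheres per cell for 10–25 minutes in serum-free medium at 37°C.
3. Move to ice and halve each sample. Give one half the complementary strand carrying BlackBerry Quencher (1 µM final) and the other buffer. Wait ten minutes, then fix.
4. Record mean fluorescence across all neutrophils, subtract background, and divide quenched by unquenched to get Q/U. Do likewise for free spheres to get r.
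5. Calculate the internalized share, (Q/U − r)/(1 − r), comparing coatings mouse by mouse.

Avoid scoring percent positive, because one ingested sphere keeps a cell positive however many remain outside.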